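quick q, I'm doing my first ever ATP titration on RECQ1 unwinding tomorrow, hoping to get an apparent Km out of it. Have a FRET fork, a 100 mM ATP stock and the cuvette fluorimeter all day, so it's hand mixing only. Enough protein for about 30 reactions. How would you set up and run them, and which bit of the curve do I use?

I'd run eight ATP concentrations in triplicate and fit the initial rates, leaving six reactions for a pilot and controls.

1. Use your usual buffer, or try 20 mM Tris pH 7.5, 10 mM KCl, 5 mM MgCl2, 1 mM DTT and 0.1 mg/mL BSA at 25 °C. That keeps magnesium in excess throughout.

2. Check that the ATP stock is neutralised, then make 20× stocks on ice for final concentrations of 10, 25, 50, 100, 200, 500, 1000 and 2000 µM.

3. Pilot 10 nM fork and 20 nM RECQ1 at 2 mM ATP. Hand mixing costs five to ten seconds, so adjust the enzyme until the first 15% of unwinding takes at least 40 seconds, then keep it fixed. Allow three reactions for this.

4. For each run, equilibrate enzyme and DNA for five minutes and record a baseline. Add ATP, pipette up and down without bubbles, and read the donor every second for three to five minutes, or longer at low ATP.

5. Complete one shuffled series first, so you can shift the range if needed. Ideally it spans a fifth of Km to five times Km.

6. Spend the last three reactions on a no-ATP control and 2 mM repeats at midday and the end, to catch activity loss. Also measure the donor strand alone at the same concentration to estimate 100% unwinding.

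Use the earliest straight stretch after mixing, within roughly the first 10 to 15% of substrate unwound, since depletion and reannealing bend the curve later. If there's a short lag, take the straight part just after it. Subtract the no-ATP slope, plot rate against ATP, and fit v = Vmax[ATP]/(Km + [ATP]) by nonlinear regression.

If the low-ATP traces bend very early, ATP may be running down. Add 2 mM phosphoenolpyruvate and 20 U/mL pyruvate kinase to every reaction you'll fit. Practise the mixing with buffer before spending any protein.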